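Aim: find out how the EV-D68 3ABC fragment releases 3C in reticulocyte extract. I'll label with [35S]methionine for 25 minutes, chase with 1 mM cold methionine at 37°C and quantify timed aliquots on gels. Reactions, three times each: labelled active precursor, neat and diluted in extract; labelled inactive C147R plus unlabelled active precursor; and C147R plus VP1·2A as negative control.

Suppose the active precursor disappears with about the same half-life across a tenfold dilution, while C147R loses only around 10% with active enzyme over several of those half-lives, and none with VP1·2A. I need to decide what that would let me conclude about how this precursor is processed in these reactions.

I'll start with what dilution should do. If one molecule had to find another, tenfold dilution should slow processing substantially, roughly tenfold in the simplest case. Diluting in extract keeps the other components about constant, so an unchanged half-life points to a first-order event. A complex tight enough to survive dilution could mimic that, but it would have to remain nearly saturated at the very low concentrations these extracts produce, while largely excluding added C147R. That seems unlikely to me.

Next I ask whether C147R differs from the active precursor in more than activity. Arginine could disturb folding and make it a poorer substrate, an error that wouldn't cancel in the comparison, and mixing also lowers the enzyme concentration. Yet several half-lives means roughly 90% loss of active precursor against 10% of the mutant, a rate gap of roughly twentyfold. Mixing can't plausibly explain that much, and the dilution result doesn't involve the mutant at all. Its stability with VP1·2A also suggests that the small loss is real 3C cleavage rather than background decay.

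I also wonder about the missing 3D, since 3CD recognises substrates differently from 3C. That could change the balance in a longer polyprotein, but the question concerns 3ABC in these reactions, and both the active and mutant precursors lack 3D. It limits extrapolation without affecting this reading.

I would conclude that 3ABC is processed predominantly intramolecularly, in cis, under these conditions, with a slow, minor contribution in trans. I'd use the product sizes to name the junction, since 3C plus 3AB indicates direct release at 3B/3C, whereas 3BC plus 3A indicates cleavage at 3A/3B first.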